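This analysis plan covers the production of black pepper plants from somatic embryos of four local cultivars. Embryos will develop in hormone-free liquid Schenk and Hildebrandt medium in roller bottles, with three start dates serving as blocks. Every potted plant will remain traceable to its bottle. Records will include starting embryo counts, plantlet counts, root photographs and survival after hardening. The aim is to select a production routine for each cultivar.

Randomize bottles within each cultivar and block to 30 g/L glucose or 30 g/L sucrose as the sole conversion sugar, giving at least three bottles per sugar per cultivar. This contrast takes priority because sugar largely governs taproot quality and hence establishment. Glucose is expected to give thick taproots and almost complete survival after direct potting. With sucrose, roughly half may die even when given a charcoal rooting passage.

Pot both groups directly at about day 30 and harden them identically, so that sugar is not confounded with extra rooting treatment. Treat the bottle as the experimental unit, and calculate the primary outcome as conversion fraction × survival fraction. Compare sugars within blocks and select the higher-yielding one for each cultivar.

Report taproot thickness, branching and glassiness as secondary outcomes. Conversion or root presence alone would make sucrose appear adequate.

The expected advantage is unconfirmed in roller bottles and in these cultivars. Make no claim about mechanism, since glucose here is about 167 mM and sucrose 88 mM, and separating osmotic effects would require equimolar controls.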